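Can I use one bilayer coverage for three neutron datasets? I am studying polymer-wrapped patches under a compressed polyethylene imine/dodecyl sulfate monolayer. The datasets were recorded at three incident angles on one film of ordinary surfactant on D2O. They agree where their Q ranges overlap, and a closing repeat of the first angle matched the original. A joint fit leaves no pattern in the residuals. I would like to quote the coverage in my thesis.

Yes, fit them together with one coverage.

Sharing coverage becomes risky when curves come from different isotopic compositions. Changing the deuteration of the surfactant or water may change how much material assembles beneath the monolayer. In that situation, you would test separate volume fractions for the bilayer and its attached polymer, allowing zero.

Your curves all come from one film of ordinary surfactant on D2O. Changing the angle changes the Q range, with no isotopic substitution that could alter the structure. The matching overlaps and closing repeat also indicate that the film stayed stable. Separate coverages would only add poorly constrained parameters.

Share every structural parameter, use the appropriate resolution for each angle, and require equal molar amounts of chains and headgroups. Correct the polymer's scattering length density for proton exchange as usual. Then quote the coverage with its uncertainty, checking how strongly it correlates with the layer thicknesses and polymer fraction. State the isotopic composition and compression alongside it, since those are the conditions your number describes.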